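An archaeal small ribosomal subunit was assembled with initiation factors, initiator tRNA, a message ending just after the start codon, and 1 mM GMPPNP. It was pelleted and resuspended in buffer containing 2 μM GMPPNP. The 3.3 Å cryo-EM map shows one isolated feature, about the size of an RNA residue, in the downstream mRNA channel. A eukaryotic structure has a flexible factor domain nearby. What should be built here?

Pellets retain liquid, so C ≈ C_buffer + f × C_assembly, where f is the fraction of final volume carried over. An illustrative 3% gives 32 μM, and bound nucleotide may also leave slowly. Meanwhile, the short message exposes stacking surfaces and basic residues suited to nucleotides. It follows that GMPPNP should be fitted before the homolog's domain, which is far too large. Look for a stacked base and phosphates beside positive charges. If it fits, report a probable preparation artifact. Evidence for such retention is thin, so check by substituting the reagent.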